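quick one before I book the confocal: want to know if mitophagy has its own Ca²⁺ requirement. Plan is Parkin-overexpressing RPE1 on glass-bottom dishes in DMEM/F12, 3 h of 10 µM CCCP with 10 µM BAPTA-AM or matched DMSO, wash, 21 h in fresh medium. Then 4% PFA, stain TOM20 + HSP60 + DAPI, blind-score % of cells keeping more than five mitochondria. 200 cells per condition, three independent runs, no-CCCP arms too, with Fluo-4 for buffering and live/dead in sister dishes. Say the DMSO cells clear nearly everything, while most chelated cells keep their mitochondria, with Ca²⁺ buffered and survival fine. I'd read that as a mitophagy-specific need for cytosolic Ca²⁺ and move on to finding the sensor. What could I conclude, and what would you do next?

Losing both TOM20 and HSP60 is a sensible clearance readout, because the matrix marker guards against mistaking proteasomal removal of outer-membrane proteins for mitophagy. Your live/dead dishes address selective cell loss, and the no-CCCP arms cover baseline changes. Serum esterases could reduce BAPTA-AM loading, but Fluo-4 checks that buffering occurred. Washout is no great worry either, since cleaved BAPTA stays trapped for a while, although this means you cannot assign its action to the first three hours.

The larger difficulty is that scoring disappearance reports on mitochondrial recognition only if the shared disposal machinery still works. Chelated cells may not meet that condition. Autophagosome formation, lysosomal fusion and lysosomal function can all depend on Ca²⁺, so cells could recruit Parkin and tag their mitochondria perfectly well, yet keep them because autophagy in general has stalled. That would produce exactly your predicted images, including good survival, and send you looking for a dedicated sensor that may not exist.

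BAPTA-AM is also more than a Ca²⁺ buffer. It binds zinc, releases formaldehyde during cleavage and can suppress glycolysis independently of Ca²⁺. This matters particularly under CCCP, when cells depend on glycolysis for ATP. They could remain alive while lacking the energy for wholesale mitochondrial clearance, and Fluo-4 would not distinguish that explanation from yours.

I would conclude only that BAPTA-AM impairs CCCP-induced, Parkin-driven mitochondrial clearance, and add two controls before seeking a sensor. First, measure non-mitochondrial autophagic flux under the same loading and washout schedule, using Torin1 and LC3-II with and without bafilomycin, both early and late. Second, repeat the clearance assay with a low-affinity BAPTA analogue as its AM ester, confirming that it barely buffers Ca²⁺. Preserved general flux and normal clearance with the analogue would support your interpretation. I am confident that the present design cannot establish specificity, and I think a general autophagy block is a substantial risk.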